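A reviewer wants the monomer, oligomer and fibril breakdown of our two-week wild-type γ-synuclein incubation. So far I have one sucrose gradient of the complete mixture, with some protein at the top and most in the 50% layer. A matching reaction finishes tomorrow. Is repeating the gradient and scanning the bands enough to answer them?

Add one spin beforehand, because the 50% layer can hide dense oligomers among the fibrils. Centrifuge tomorrow's reaction in buffer alone at 100,000g for 30 minutes, so that fibrils pellet while those oligomers stay up. The percentage of protein lost from the liquid is your fibril figure. Next, fractionate that liquid on sucrose and split the remaining percentage between monomer, located with a fresh standard, and oligomer, meaning everything deeper. The overlap is established mainly for one variant, so check any remaining bottom band by EM to exclude short fibrils.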